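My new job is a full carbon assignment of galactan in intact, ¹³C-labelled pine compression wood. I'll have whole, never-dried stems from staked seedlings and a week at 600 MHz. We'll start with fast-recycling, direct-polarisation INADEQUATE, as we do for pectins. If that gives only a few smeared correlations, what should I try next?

We're counting on sharp lines because this polymer has them elsewhere. But sharpness comes from motion, and the same chain wedged into a stiffer matrix displays a spread of shifts. Compression wood is such a matrix: its galactan is fairly rigid and disordered even undried, and merges with cellulose. More scans won't separate them, and humidifying is unlikely to, so I could lose the week on repeats.

Better to read each residue from its one distinctive carbon, C4. I'll switch to cross-polarisation proton-driven spin diffusion, mixing for 30 ms, since 400 ms would bring in neighbouring polymers. The stems' opposite wood gives me a galactan-poor reference to record identically. At 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose, I'll calculate compression slice − k × opposite slice. I'll start k by matching cellulose at 89 ppm, then vary it and keep only stable peaks.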